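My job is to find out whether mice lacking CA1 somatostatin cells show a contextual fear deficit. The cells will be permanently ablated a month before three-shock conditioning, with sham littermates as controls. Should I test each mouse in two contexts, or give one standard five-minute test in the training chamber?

These animals will learn with an altered circuit, and recall can come to depend on such an alteration. With temporary somatostatin silencing, probably because different cells get recruited, fear can seem absent until silencing is repeated. Findings vary between labs, so that design needs checking with off-on-off tests in novel and training contexts.

However, hiding a memory that way requires the alteration to be lifted before testing. Ablated cells are equally absent on both days, leaving me no training state to restore.

I'll take the single standard test at 24 hours, compare freezing with the shams, and report any reduction as a contextual fear deficit.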